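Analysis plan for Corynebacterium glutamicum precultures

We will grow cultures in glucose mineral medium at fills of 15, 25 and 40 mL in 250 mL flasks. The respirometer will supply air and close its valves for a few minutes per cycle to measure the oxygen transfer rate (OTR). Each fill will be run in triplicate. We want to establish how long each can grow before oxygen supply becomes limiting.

We will take the corner where the exponential rise meets the plateau as the onset of limitation. Plateau timing would be hours late with a feed containing only a few percent oxygen, where curves round gradually, probably in part because headspace depletion weakens the driving force. Our feed is air, so brief closures should remove a negligible share of the oxygen, and the standard reading applies.

For each flask, we will fit a line to the exponential section of ln(OTR), intersect it with the logarithm of the plateau, and report that time.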